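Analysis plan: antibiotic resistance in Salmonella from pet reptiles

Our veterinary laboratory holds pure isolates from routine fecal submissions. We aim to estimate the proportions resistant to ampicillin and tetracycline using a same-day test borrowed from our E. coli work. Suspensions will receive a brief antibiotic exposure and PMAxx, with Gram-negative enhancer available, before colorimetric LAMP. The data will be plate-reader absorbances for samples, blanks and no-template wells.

Enhancer use will be decided separately for each antibiotic before any isolate is scored. In E. coli, enhancer after ampicillin can erase a resistant strain's signal while drug-free live and heat-killed controls behave normally. Omitting it after tetracycline can make susceptible cells appear resistant. One shared recipe could therefore bias either estimate. This pattern has thin support and is not established in Salmonella.

Calibration will use known resistant and susceptible Salmonella, exposed and unexposed, each receiving no dye, dye only, or dye with 1× enhancer, alongside heat-killed controls. Starting conditions will be 10^7 CFU/mL and 30 minutes at 37°C in ampicillin (16 µg/mL) or tetracycline (8 µg/mL). PMAxx (25 µM) will follow, with 10 dark minutes and 10 illuminated minutes on ice.

Signal will be (sample − blank)/(no-template − blank), counted positive above the no-template mean plus two standard deviations on that scale. A condition qualifies only if exposed resistant cells remain near live values and exposed susceptible cells become negative, with qPCR agreeing. If none qualifies, we will use culture testing.

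Every run will carry both exposed references, and failure of either makes it indeterminate. Proportions will remain provisional pending broth microdilution.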